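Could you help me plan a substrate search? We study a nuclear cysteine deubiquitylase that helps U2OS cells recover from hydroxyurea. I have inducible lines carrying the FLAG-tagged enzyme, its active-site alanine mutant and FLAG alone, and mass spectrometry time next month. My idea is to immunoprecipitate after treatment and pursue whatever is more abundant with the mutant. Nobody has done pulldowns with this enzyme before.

Make wild type your main bait, and treat its comparison with FLAG alone as a search in itself. An alanine mutant can lose substrates that the active enzyme binds, probably because free ubiquitin lodges in its active site. Your proposed filter would remove those proteins. The evidence is narrow and the mechanism inferred, while some mutants do catch partners that wild type misses, so run all three lines in replicate.

1. **Prepare extracts.** Try 0.5% NP-40 with 20 mM N-ethylmaleimide to preserve ubiquitylation. Digest with Benzonase at low salt, then extract and wash at 300 mM NaCl.

2. **Run a pilot.** Blot the pulldowns for ubiquitin, keeping 8–17 kDa on the gel. Prominent mono- or di-ubiquitin in the mutant lane alone warns of plugging, whereas a high smear fits trapping. If the trap fails, carry on with wild type.

3. **Call hits for each bait against FLAG alone.** Begin with twofold enrichment at a 5% false discovery rate, and accept anything passing either test. This matters most, because later validation cannot rescue a protein you have discarded.

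4. **Annotate the hits.** Divide each intensity by that sample's bait intensity and calculate log2(mutant/wild type). Positive values suggest trapping, negative values suggest a need for an intact or empty active site, and values near zero exclude nothing. Keep proteins seen consistently with wild type alone, and put them first if the pilot suggested plugging.

5. **Verify binding.** Use reciprocal and endogenous immunoprecipitations. Add ethidium bromide for replication factors and other DNA binders, since DNA could bridge them to your bait.

6. **Verify catalysis.** Purify each candidate from cells treated to induce its ubiquitylation, and strip its partners with 1 M NaCl. Incubate with recombinant enzyme or tag alone, then blot for ubiquitin.

Read any knockout follow-up carefully. Removing the enzyme could also disturb something the candidate needs to become ubiquitylated, such as staying on chromatin.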